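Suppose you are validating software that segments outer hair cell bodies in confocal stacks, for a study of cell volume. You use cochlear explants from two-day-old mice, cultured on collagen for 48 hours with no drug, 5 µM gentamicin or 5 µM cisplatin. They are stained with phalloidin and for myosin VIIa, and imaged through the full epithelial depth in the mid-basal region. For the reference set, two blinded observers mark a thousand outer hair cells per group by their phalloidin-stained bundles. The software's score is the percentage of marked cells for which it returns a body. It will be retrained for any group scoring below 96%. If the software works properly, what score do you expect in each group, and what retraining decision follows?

The observers mark bundles, while the software finds bodies. The score therefore measures software performance only if almost every marked bundle has a body beneath it. In untreated explants that should hold, and imaging the full depth removes truncation as a source of misses.

The tempting expectation is nearly 100% in all three groups. Both drugs can kill outer hair cells in this region, but a cell that vanishes completely is never marked, so even heavy loss would not lower the score. Observer error should be small, and with a thousand cells, sampling noise is unlikely to drag a true 99% below 96%.

If a sound program nevertheless failed in a treated group, what would have happened? Shrunken or dimmer bodies could be missed, but finding those is part of the job in a volume study, so that would be a real software fault. The more troubling explanation is that there was no body to find. The bundle and cuticular plate are densely crosslinked actin structures held at the junctions of the reticular lamina. They could remain there after the soma has fragmented and been engulfed by supporting cells, and both observers would mark them in good faith.

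That seems a realistic outcome at 48 hours, when dying cells are still being cleared. With gentamicin, I expect bundle damage and apical scarring largely to accompany cell loss, leaving recognisable bundles mostly on survivors. Cisplatin can trigger death in the soma while impairing the supporting cells that would clear the apex and close the surface. It is therefore the likelier treatment to leave convincing bundles over missing bodies.

I expect close to 100% without drug, probably above 96% with gentamicin, and below 96%, perhaps far below, with cisplatin. I would not retrain on that shortfall, since it could teach the software to invent bodies. My one check would be to have the blinded observers inspect the myosin VIIa channel beneath the marked bundles, then apply the threshold only to cells with a body. I am confident about the control, but only moderately sure of the difference between the drugs.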